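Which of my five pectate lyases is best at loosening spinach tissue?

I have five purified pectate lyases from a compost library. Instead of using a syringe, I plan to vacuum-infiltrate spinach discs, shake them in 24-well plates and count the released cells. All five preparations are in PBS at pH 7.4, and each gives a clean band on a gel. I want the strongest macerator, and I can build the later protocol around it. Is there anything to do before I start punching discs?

Measure activity against pH for each enzyme, then dialyze each into buffer at its own optimum. Pectate lyase optima can lie anywhere from about pH 4 to 9, so counts in PBS partly tell you which enzyme likes pH 7.4. Your best macerator could release almost nothing. Phosphate also precipitates the calcium these enzymes need.

Use overlapping 50 mM acetate, MES, Tris and glycine buffers from pH 3.8 to 10. Mix 10 µL of desalted enzyme with 190 µL of buffer containing 0.2% polygalacturonate and 0.1 mM calcium chloride, and find where blank-corrected absorbance at 235 nm climbs fastest.

After dialysis, spin and recheck concentration and activity. Infiltrate at 0.4 mg/mL with equal calcium. Give every enzyme neighboring wells with its final dialysate alone and with inactivated enzyme, since acid or alkali can damage discs unaided. Count against those controls at five hours and then daily, and quote each rank with its pH.

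Direct tissue evidence is slim, so add a plate in one common buffer to see how far your ranking shifts.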